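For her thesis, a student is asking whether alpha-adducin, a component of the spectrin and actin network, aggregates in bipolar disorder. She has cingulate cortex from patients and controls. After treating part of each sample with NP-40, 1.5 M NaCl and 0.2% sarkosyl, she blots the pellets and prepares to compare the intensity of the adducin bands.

Question 1. Would weaker patient bands establish less aggregation?

No. These washes leave actin, probably carrying functional adducin. Losing that abundant pool could hide an increase in scarce aggregates.

Question 2. What should she measure instead?

She should compare adducin in pellets washed more harshly, using Triton, dense sucrose, overnight salt with DNase, and two rounds of 0.5% sarkosyl.

Question 3. How will she know that the washing is right?

Pilot pellets must lack detectable actin and still contain a known aggregate. She should strengthen the washes if actin remains and soften them if the aggregate is lost.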